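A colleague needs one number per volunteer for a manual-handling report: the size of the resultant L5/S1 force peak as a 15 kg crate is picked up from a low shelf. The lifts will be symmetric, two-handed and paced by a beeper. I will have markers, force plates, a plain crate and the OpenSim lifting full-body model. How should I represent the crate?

The only peak wanted is the low-shelf pickup, and only its size. Modelling hand forces from mass inflates table-height and placement peaks and shifts timing, but in this kind of paced lift I can expect this particular peak to agree with measured-force simulations to about 1%.

Because results vary between labs, I'll confirm on a few trials that the vertical pelvis residual at that peak stays within 5% of peak net external force. I'm going ahead with the plain crate, adding 7.5 kg to each hand as usual.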